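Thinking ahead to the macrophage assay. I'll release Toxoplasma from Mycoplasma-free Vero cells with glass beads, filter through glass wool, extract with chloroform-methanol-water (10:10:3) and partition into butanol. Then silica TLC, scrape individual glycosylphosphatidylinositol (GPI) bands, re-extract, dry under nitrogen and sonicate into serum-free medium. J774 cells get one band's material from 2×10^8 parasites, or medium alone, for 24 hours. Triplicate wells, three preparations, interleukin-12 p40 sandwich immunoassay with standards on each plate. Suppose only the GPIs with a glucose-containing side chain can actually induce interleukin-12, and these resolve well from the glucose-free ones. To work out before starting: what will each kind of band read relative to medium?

Let's follow the molecules through the preparation. This extraction and butanol partition were developed for small, protein-free protozoan glycolipids, and depend on the lipid tail carrying a short glycan into the organic phase. Toxoplasma has abundant free GPIs of just that kind. One extra glucose changes TLC mobility, but should not send the molecule wholesale into water, so we expect to recover both classes. Both are also amphipathic enough to disperse by sonication.

Could endotoxin make an inactive band look active? It would need to reach the wells in a stimulatory amount. We start with cultures that have no evident bacterial source, and typical lipopolysaccharide favours the aqueous phase or interface and stays near the TLC origin. Contamination from shared medium would also appear in our control, while contamination from silica or solvents would tend to lift all bands together. To mimic the predicted pattern, it would have to follow the glucose-containing bands specifically through three preparations, which is unlikely. A blank silica scrape processed alongside them is an inexpensive check.

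Finally, does omitting serum hide a response? We lose soluble lipid-transfer helpers, which may reduce sensitivity, but J774 cells retain their own CD14 and Toll-like receptors. Material from 2×10^8 parasites is a substantial dose, and 24 hours allows p40 to accumulate.

Under our supposition, then, the glucose-containing bands should read clearly above medium, and the glucose-free bands should read at or near medium. The positive bands may differ in size of response, since equal parasite equivalents do not contain equal amounts of each GPI.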